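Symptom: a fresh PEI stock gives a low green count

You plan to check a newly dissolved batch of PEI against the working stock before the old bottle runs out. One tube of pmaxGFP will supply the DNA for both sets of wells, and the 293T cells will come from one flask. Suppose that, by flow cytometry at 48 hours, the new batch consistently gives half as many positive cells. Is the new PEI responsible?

Yes. A low percent positive can be wrongly blamed on delivery when the samples express different fluorescent proteins. TurboGFP, for example, gives fewer positives and lower brightness than the pmaxGFP reporter in transiently transfected mammalian cells. In this check, both sets of wells receive DNA from the same tube. Reporter and backbone are identical, so no property of the protein can favor one stock, and the difference points to the reagent.

Carry out the batch comparison in the normal way. Use equal amounts of DNA and the same PEI-to-DNA ratio for both stocks, allow the same time for complexes to form, and treat the wells side by side. At 48 hours, gate on intact cells, apply one threshold taken from your usual nonfluorescent control, and compare the percentages directly.

A consistent halving means that the new batch transfects less effectively at your working ratio. Reject it for routine use, continue with the old bottle, and dissolve a replacement batch.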